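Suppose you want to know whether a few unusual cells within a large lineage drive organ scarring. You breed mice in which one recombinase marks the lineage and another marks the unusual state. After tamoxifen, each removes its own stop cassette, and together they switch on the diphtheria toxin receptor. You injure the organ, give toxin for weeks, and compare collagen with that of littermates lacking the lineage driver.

A quick reading could understate the benefit, or call harmless ablation harmful. Your lineage driver leaves the whole lineage behind just one stop. If that stop leaks slightly, repeated toxin can cause scarring that your controls never experience. So, if you get only one control, keep the broad driver and the receptor allele, and omit the subset driver. Give those mice the same injury, tamoxifen and toxin. The evidence for leak is still slim, so check uninjured, tamoxifen-treated mice of that genotype for damage with and without toxin.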